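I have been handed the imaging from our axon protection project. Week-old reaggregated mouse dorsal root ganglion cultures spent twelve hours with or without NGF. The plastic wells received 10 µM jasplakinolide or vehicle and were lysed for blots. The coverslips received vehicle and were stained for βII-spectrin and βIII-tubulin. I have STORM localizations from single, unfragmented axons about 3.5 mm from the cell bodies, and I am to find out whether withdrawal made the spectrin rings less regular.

Will a periodicity score answer this fairly? It can mislead when the imaged axons have been given 10 µM jasplakinolide. That treatment keeps spectrin ordered in most regions but depletes it from some stretches. Scoring only stained regions then exaggerates protection, and scoring empty ones mistakes absence for disorder, so coverage needs its own measurement.

Here, though, the drug went only into the wells used for blots. Every axon I have was treated with vehicle. Twelve hours of NGF withdrawal disorders spectrin without reducing its intensity or coverage, and these axons have not reached the fragmentation stage. The ordinary periodicity analysis is the right one, and I will go ahead with it.

First I will pick axons in the tubulin channel, with the condition labels hidden, so that attractive rings cannot influence me. I want unbundled axons under 700 nm across, leaving out the last 40 µm before the tip. The fields are already distal, which suits me, because limited evidence suggests that proximal axons look poorly periodic even when healthy.

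Next I will trace each axon, project its spectrin localizations onto the long axis, and count them in 10 nm bins. I will divide that profile into adjacent 1,900 nm segments, each about ten repeats long, and autocorrelate each segment. Averaging the curves gives me one curve per axon.

From that curve I will take the value at the peak near 190 nm and subtract the value at the trough near 95 nm. This amplitude is my measure of regularity, and I will calculate it with identical settings for both groups.

Finally, I will compare amplitudes with and without NGF, keeping track of which culture each axon came from. If the deprived axons score lower, I will report that withdrawal made their spectrin less regular.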